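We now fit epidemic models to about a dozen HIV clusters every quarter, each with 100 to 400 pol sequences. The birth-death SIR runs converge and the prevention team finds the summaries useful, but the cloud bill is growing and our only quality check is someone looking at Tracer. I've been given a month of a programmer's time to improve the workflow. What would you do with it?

I'd spend half the month testing whether the estimates are right, which Tracer can't tell you. Simulate 50 to 100 clusters with realistic sampling, run them through your pipeline, and measure bias and interval coverage for everything the prevention team uses. Check prior sensitivity too, especially for susceptible population size. Converged BEAST2 runs (v2.1.3, default priors) can overestimate that population and underestimate beta severalfold, though not in every setup. If your simulations show this, cross-check those two using approximate Bayesian computation with a tree-shape kernel, budgeting for extra computing.

Week three would go on cost. Skip unchanged clusters, use checkpointed spot instances, and stop chains once they pass diagnostics. If the team only needs reproduction numbers, benchmark the simpler birth-death skyline as a replacement.

Use the last week for an automatic report flagging sequence or date problems, ESS below 200, disagreement between duplicate chains, posteriors resembling priors, and jumps since last quarter. Pin the software versions and keep a few simulations to rerun after upgrades.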